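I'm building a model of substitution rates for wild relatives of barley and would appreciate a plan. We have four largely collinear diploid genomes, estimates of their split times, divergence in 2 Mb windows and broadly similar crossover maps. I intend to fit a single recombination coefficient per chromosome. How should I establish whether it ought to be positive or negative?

You may need both signs. Fast-changing, crossover-rich ends can make a chromosome's trend positive while its interior trend is negative.

If your divergence profiles rise toward the tips, set aside the outer quarter on each side. Plot divergence–recombination covariance against split time with and without those quarters. Should the trimmed values become increasingly negative, model the interior separately: higher recombination there accompanies slower substitution, as efficient purifying selection would predict.

Reports of this reversal are inconsistent, so confirm it on each barley chromosome while varying how much you remove.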